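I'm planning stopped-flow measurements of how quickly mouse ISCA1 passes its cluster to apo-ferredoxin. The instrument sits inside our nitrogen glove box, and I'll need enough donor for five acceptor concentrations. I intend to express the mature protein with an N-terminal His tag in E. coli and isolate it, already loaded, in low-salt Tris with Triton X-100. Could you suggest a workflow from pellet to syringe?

The usual workflow keeps every step in the box, but this ISCA1 construct can precipitate during anaerobic purification and leave you without a donor. Its paralog ISCA2 tolerates that route. ISCA1 purified in air carries close to one [2Fe–2S] cluster per dimer and still loads ferredoxin anaerobically, so the instrument's location need not dictate the column's.

Plan on lysis and Ni-NTA at the bench. Look for bands at 320 and 420 nm and slightly less than one iron and one sulfide per monomer. Labs disagree about ISCA1 loading and transfer, so also try a hand-mixed transfer before filling the syringes.

On the first run, take half the pellet through the box with identical buffers, temperature and timing. Compare spectra before yields, since air can leave a protein loaded with an altered cluster. If the spectra differ, use the anaerobic material. If they agree, take the route giving more soluble, loaded donor. If only the bench half survives, verify its cluster type by whole-cell Mössbauer spectroscopy, then deoxygenate it and run your kinetics under nitrogen.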